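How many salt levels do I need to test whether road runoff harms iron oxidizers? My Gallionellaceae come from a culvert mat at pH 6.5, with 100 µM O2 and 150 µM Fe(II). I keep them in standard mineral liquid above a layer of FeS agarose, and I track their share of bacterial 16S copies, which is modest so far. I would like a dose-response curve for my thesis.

The usual approach is to salt your existing tubes, but oxygen shortage could mask the response. Iron oxidizers ride their oxides down onto the FeS, which is practically anoxic, so even your controls are probably struggling.

First give them somewhere else to settle. Solidify plain 0.5% agarose medium in the tube, tip it about 45°, and cast the FeS plug to one side so that a shelf stays exposed. Add 4 mL of liquid and leave an air headspace. Replace the standard salts with the culvert's background Na, K, Mg and Ca, and match its pH and alkalinity. Follow cell-free tubes for two weeks, trying different plug sizes or liquid depths to bring the shelf near 100 µM O2 and 150 µM Fe(II).

Enrich again from highly diluted mat and compare the result with your source community, since evidence for this design comes from few habitats. Then try five or six replicated salt levels spanning your runoff, including an unamended control. Measure absolute Gallionellaceae copies, because their share also moves when competitors respond.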